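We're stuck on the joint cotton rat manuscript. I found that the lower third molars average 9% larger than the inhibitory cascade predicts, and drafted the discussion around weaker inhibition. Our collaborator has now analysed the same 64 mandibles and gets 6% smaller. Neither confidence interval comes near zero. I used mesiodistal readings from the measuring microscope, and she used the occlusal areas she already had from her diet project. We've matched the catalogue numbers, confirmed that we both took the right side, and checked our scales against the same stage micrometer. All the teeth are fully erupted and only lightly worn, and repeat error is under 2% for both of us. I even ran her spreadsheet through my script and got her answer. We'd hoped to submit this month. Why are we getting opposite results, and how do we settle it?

You're probably both right, because you measured length and she measured area. Area also depends on width and outline, which differ along the tooth row, so a long but narrow or tapering M3 can exceed the prediction in length and fall short in area. A broad M2 has a similar effect, because it counts twice in the prediction, M3 = 2 × M2 − M1.

For illustration, relative lengths of 1, 0.90 and 0.87 put M3 about 9% over. Give those teeth relative widths of 1, 1.05 and 0.96, and it comes out about 6% under in area.

If she still has her images, you can settle this in a few days:

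1. Extract mesiodistal lengths from them and run your script. Recovering your excess confirms that the choice of measurement is responsible. If you don't recover it, compare landmarks and check whether M3 is tilted in the images.
2. Add buccolingual widths and rerun with length × width. If the sign flips, relative width explains it. Squaring your lengths is no substitute, because that assumes all three teeth have the same shape.
3. If the excess remains, divide her area by length × width at each position. A low value for M3 or a high one for M2 points to outline shape.
4. Ask exactly what she traced. A diet project may use only the worn chewing surface, which can understate a lightly worn M3 because it erupts last. If so, retrace the full crown outline on about ten jaws, and do the rest if it matters.

I'd run every analysis on both length and full crown area, since neither is established as the better measure. The model was formulated using areas, but length may be less genetically tied to body size. If the outlines are unsuitable, length × width from your microscope is a widely used fallback. If both results hold, report that M3 is longer than predicted but smaller than predicted in area, with a confidence interval for each. Rewrite the discussion around how proportions change along the row, because the length excess alone doesn't support weaker inhibition, nor the area deficit stronger inhibition. Submitting this month still looks realistic.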